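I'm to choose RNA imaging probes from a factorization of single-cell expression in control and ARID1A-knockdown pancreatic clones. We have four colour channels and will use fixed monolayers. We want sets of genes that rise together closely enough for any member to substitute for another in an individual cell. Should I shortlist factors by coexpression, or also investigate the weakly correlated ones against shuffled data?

A pass-or-fail filter makes me pause, since it loses any true case lacking the chosen property. With this knockdown, filtering on coherence can remove a real variability factor, whose cells probably each derepress different genes. A survey of heterogeneity would come out too low unless it tested those rejects.

But could anything I want lack coexpression? Our genes must substitute for one another cell by cell, so correlation defines success. Even a fully validated variability factor wouldn't provide such a set, and shuffling couldn't change my choice. I'll shortlist by coexpression as usual and order probes for the best-correlated genes.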